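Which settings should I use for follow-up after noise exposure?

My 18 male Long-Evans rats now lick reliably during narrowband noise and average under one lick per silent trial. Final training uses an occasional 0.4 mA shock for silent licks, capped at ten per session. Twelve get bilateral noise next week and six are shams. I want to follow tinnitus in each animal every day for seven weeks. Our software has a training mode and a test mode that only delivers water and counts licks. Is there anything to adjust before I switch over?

Stay in training mode, with identical current and schedule, for all 18. Without shocks, suppression weakens and even shams exceed their baseline cutoff, which looks like tinnitus. Sparse punishment can prevent this while leaving tinnitus-like licking detectable. Your baseline and follow-up should both spare the first two seconds of silence and shock at most half of silent licks, capped at two per preceding band and ten per session. Judge persistence in weeks five to seven, and confirm that shams stay within cutoff. Some apparent recovery could still be relearning.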